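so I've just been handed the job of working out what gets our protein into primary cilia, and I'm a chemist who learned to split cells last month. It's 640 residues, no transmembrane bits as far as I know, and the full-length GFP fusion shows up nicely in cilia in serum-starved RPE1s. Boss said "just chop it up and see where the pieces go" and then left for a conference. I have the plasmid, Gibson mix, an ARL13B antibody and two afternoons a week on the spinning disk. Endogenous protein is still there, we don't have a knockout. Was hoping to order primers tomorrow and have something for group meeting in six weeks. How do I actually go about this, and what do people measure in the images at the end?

Start with about six fragments, cut between domains so that they still fold. Look up the AlphaFold model and choose two boundaries in floppy linkers, giving pieces A, B and C. Order primers for A, B, C, AB, BC and AC, with 20 to 25 bp Gibson overlaps. Keep GFP on the same end, and check for terminal lipidation motifs, which cutting could remove.

- Spend weeks one and two cloning and sequencing, while practicing staining with full-length and GFP alone, your controls throughout.
- In weeks three to five, do three independent transfections on coverslips. Serum starve for 24 to 48 hours, fix in 4% paraformaldehyde for 10 minutes, and stain ARL13B with a red or far-red secondary.
- Take z-stacks at 60× or 100×, with 0.3 µm steps and fixed settings. Aim for 30 to 50 ciliated, modestly expressing cells per construct per repeat, choosing cilia by ARL13B.
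- In Fiji, trace each cilium and divide its mean GFP by that of nearby cytoplasm, subtracting background from both. Plot that ratio and the percentage of GFP-positive cilia for each repeat, and note cilium length.

Small GFP fusions diffuse into cilia, so look for enrichment above GFP alone. An enriched piece is sufficient, and a region whose removal abolishes enrichment is probably necessary, provided an anti-GFP blot shows intact protein. If a failed construct was cut inside a domain, remove that domain completely before calling it necessary, since the remnant can block targeting even with a normal blot. Fragments could hitchhike on the endogenous protein, so retest hits later with siRNA against a region they lack.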